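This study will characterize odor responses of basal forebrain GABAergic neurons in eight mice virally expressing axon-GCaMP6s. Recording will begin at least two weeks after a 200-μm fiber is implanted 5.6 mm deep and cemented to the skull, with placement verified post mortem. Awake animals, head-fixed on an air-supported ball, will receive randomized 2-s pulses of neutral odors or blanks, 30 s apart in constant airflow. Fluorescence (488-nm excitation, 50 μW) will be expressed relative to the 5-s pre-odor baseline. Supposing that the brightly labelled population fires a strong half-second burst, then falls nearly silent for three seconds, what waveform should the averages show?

GCaMP6s decays with a time constant of roughly one to two seconds, so fluorescence from the burst will persist into the silent period. This could conceal the suppression if the pause were brief or there were little resting activity to lose. Here, however, the pause lasts about two decay constants, and many basal forebrain GABAergic neurons fire tonically in awake animals. As a rough estimate, a half-second burst at five times the resting rate would double the activity-dependent fluorescence, which would then fall through baseline after about a second of silence. The indicator will therefore delay and round the dip while leaving it visible.

The averages should be biphasic. A positive peak is expected roughly 0.5 to 1 s after burst onset, followed by a baseline crossing at around 1.5 to 2.5 s, later for stronger bursts. The trough should fall near the end of the silence, at about 3.5 s, and will probably be shallower than the peak is high. Recovery will take several seconds and be complete well before the next baseline window. Bright labelling and a cemented fiber in a head-fixed animal should keep movement artifacts small by comparison, and blanks will show any response to delivery itself.

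A peak followed by an undershoot will be read as excitation followed by suppression, with the fall in firing beginning before the trace turns negative.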